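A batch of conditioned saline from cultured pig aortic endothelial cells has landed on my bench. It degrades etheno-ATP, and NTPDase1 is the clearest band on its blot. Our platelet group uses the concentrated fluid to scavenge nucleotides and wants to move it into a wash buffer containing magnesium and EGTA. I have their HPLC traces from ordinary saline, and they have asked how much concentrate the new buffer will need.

My first thought is to add a little extra, since NTPDase1 can run on magnesium. But a strong band does not tell me what controls each reaction in a mixture. Enzymes released from bladder lamina propria can hydrolyse ATP faster in magnesium and EGTA while their ADP hydrolysis stops. If ours do likewise, more concentrate would just generate a platelet agonist sooner. Results from other labs are mixed, and this is different material, so I need to measure it.

I will wash equal portions twice on 10 kDa filters, one into ordinary saline and one into the platelet buffer. Each gets separate reactions with 2 µM etheno-ATP and etheno-ADP at 37°C, with enzyme-free blanks alongside. I will quench aliquots in cold pH 4 buffer every two minutes initially, continuing less often to an hour, and calculate each species' percentage of total etheno-purines.

The ADP-only tube decides this. AMP appearing from ATP would not reassure me, because ENPP enzymes can produce it directly. I will recommend a dose only if both substrates disappear.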